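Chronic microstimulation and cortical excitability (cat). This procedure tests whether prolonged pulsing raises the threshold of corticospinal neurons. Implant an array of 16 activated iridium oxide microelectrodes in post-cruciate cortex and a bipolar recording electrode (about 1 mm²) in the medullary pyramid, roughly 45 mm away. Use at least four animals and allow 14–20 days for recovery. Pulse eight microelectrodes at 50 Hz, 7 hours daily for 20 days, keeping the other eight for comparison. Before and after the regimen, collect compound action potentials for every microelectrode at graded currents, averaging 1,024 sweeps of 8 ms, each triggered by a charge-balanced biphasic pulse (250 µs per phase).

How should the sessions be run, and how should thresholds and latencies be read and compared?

Let's draw the 8 ms sweep and mark what arrives when. The pulse occupies the first 0.5 ms. Over 45 mm, fast pyramidal axons at roughly 60 m/s need 0.75 ms plus initiation time, and those at 20 m/s need about 2.3 ms. Transsynaptic activation adds roughly another millisecond or more.

Could we mistake stimulus pickup for a response? It is time-locked, so averaging preserves it while cutting random noise 32-fold. However, it begins without conduction delay, and would have to outlast the pulse substantially to cover our volleys. With microampere currents, a distant bipolar electrode and an unsaturated amplifier, we expect at most a tail under the earliest peak. Pickup also scales with current, whereas a neural component appears at a threshold and has its own latency. Our subthreshold traces therefore already show us the artifact's shape, and confusion is unlikely.

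So we can run the design as planned. We take baselines after recovery, match pulsed and comparison sites for starting threshold, and deliver the daily regimen at a fixed, recorded charge per phase. For testing, we stimulate one electrode at a time, keeping polarity, current steps, repetition rate and arousal or anaesthetic state constant. We retest at a fixed interval after the last session, and again some days later to assess recovery. Threshold is the lowest current giving a reproducible delayed component above noise, with each microampere equal to 0.25 nC per phase. We measure latency from pulse onset to the same peak at a matched multiple of threshold, treating early, stable components as direct and later, labile ones as probably transsynaptic. Finally, we compare each electrode's after-to-before threshold ratio and latency shift between pulsed and unpulsed sites within each cat. A greater threshold rise at pulsed sites indicates that pulsing reduced local corticospinal excitability.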